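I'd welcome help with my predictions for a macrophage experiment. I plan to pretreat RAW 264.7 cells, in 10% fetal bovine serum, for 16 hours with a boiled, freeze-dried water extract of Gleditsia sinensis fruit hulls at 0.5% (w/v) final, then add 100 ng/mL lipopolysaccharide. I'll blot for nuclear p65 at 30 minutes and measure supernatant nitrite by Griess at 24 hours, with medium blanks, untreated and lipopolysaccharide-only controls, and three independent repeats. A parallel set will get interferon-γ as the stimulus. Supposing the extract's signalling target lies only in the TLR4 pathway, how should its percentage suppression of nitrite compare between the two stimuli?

On signalling alone, a TLR4-restricted inhibitor should suppress lipopolysaccharide-induced nitrite while largely sparing the interferon-γ response, which runs through JAK and STAT1. That comparison assumes that treated and control wells contain equally many functioning cells when the stimulus arrives.

The dose puts that assumption in serious doubt. A final 0.5% (w/v) is 5 mg/mL of dried extract, and Gleditsia sinensis hulls are rich in triterpenoid saponins, which is why they have served as soap. These extract into boiling water and survive freeze-drying. Even a rough, conservative content of 5% gives 250 µg/mL saponin, whereas membrane-active saponins commonly damage cells at a few to tens of µg/mL. Albumin and lipoproteins in 10% serum will bind some, but are unlikely to protect against that excess for 16 hours.

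Expressing suppression as a percentage does not cancel this damage, because the stimulus-only wells retain healthy cells while the pretreated wells do not. Dead cells make no nitrite with either stimulus. Reduced nuclear p65 would not establish specificity either, since damaged cells cannot signal normally. Extract colour could also distort the Griess reading, and plain medium blanks would miss it, but this is secondary to losing the cells.

The likeliest result is therefore similar, nearly complete suppression with both stimuli, caused by cytotoxicity even if the only signalling target lies in the TLR4 pathway. The extract should first be titrated from about 1 to 100 µg/mL, with 5 mg/mL included for comparison, checking morphology, dye exclusion and ATP at 16 and 40 hours, with and without each stimulus. The experiment can then use doses that preserve viability, together with extract-only wells and extract-matched nitrite standards. Only at those doses should suppression be clearly greater with lipopolysaccharide than with interferon-γ.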